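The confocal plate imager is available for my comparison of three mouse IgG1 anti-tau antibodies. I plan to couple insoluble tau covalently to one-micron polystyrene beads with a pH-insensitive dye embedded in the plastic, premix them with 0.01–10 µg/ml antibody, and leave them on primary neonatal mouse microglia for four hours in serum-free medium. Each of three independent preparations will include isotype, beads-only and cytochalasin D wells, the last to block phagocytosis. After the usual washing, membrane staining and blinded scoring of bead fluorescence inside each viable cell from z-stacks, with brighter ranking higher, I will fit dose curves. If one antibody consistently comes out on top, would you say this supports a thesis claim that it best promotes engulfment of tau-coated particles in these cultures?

An antibody could stick beads to microglial Fc receptors without getting them swallowed, and a pH-insensitive dye would glow equally in either place. Washing alone would not settle that. Here, though, the membrane stain and confocal stacks locate the beads, and cytochalasin D shows how much apparently internal signal remains when engulfment is blocked. I think surface binding is adequately handled.

After uptake, the phagosome acidifies and digests the tau. A label on the protein could fade or leave the cell, making efficient uptake look weak. This dye is embedded in polystyrene, which microglia cannot digest, and it does not respond to acid, so brightness should track the beads accumulated over four hours. Covalent coupling also limits tau shedding beforehand, keeping the target attached to what is measured.

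I next wonder whether bivalent antibody could bridge beads during premixing, so that several enter together. It could at some concentrations, but bridging tends to diminish as antibody saturates the surface, and a thousandfold dose range makes the ranking less dependent on any one such concentration. Small clusters that end up inside a cell are also still engulfed particles. That would matter for a claim about individual uptake events, which is more than this thesis asserts.

Other routes into the cell could add signal, since microglia take up beads without antibody. Beads-only and isotype wells measure that background, while serum-free medium removes serum opsonins. All three antibodies are mouse IgG1 acting on mouse cells, so subclass and species do not confound the comparison. Scoring only viable cells excludes beads lodged in dead ones, and three independent preparations guard against one unusual culture.

Yes, I am reasonably confident that a consistent winner across the dose curves would support the claim that, of these three antibodies, it best promotes engulfment of tau-coated particles in these cultures. Go ahead as planned.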